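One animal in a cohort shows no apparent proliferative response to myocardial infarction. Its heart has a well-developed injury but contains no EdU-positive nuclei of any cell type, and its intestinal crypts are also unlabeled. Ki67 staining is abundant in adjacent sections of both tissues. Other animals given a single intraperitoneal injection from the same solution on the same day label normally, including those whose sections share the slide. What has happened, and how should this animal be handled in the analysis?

This animal almost certainly never received an effective systemic dose of EdU. The likeliest explanation is a misplaced intraperitoneal injection, into the cecum, other bowel or bladder, followed by leakage or a skipped dose.

The crypts are decisive, because they proliferate constantly and should label after any successful pulse. Abundant Ki67 shows that cells in both tissues were cycling, while the other animals clear the solution and the shared slide clears the click reaction. The EdU result is therefore missing data and says nothing about this animal's response to infarction.

Check the dosing and processing records, and repeat the stain once on gut. Confirm that the harvest interval matched the others, since crypt label dilutes away over several days, although that would not explain a completely blank infarct. You may never establish exactly where the dose went.

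I would handle it as follows:

- Exclude it from every EdU endpoint. Entering zero would lower the group mean and inflate the variance.
- Keep it for infarct size, function and Ki67, provided there is no sign of peritonitis or injection injury. If a test treatment shared the syringe, treat that dose as failed too.
- Apply the same criterion, absent labeling in a control tissue, to every animal while blinded to group. Look for unusually weak labeling as well, which can indicate a partial dose.
- Report the exclusion, its group and the reason, and say if the rule was adopted afterward. Showing the analysis with and without it is a useful supplement.

If you need a proliferation measure that includes this animal, score Ki67 or phospho-histone H3 across the whole cohort as a separate endpoint. For future cohorts, embed a piece of small intestine with every heart and specify the exclusion rule beforehand. Subcutaneous dosing avoids injection into the bowel, while repeated doses or a minipump protect against a single miss when cumulative labeling suits the question.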